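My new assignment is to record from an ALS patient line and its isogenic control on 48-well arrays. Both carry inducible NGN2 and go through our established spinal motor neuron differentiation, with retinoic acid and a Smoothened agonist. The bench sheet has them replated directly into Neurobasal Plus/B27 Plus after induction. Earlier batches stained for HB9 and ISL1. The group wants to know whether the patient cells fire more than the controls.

These recordings arise when neurons settle near electrodes and mature enough to spike. NGN2 drives the neuronal conversion, while the signals around induction, including the replating medium, shape regional identity. The electrodes cannot report that identity, so I need to ask whether the medium suits the intended cell.

Immediate Plus favors posterior gene expression in young NGN2 neurons. That matters when the goal is forebrain, where I would use Neurobasal with retinoid-free B27 for the first week. Our goal is spinal motor neurons, and we already give retinoic acid to make them posterior. There is no forebrain identity to protect, so I will follow the bench sheet.

First, I will expand the two lines side by side and run our usual patterning and doxycycline induction, with matched timing and reagent lots.

Next, I will coat the arrays, dissociate the cells and spot equal numbers of live cells over the electrodes. They will go straight into Neurobasal Plus/B27 Plus with our normal survival and maturation additives. Each plate will carry both genotypes, so that a plate difference cannot pass for a disease effect.

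I will then feed on our regular schedule and stain sister wells for HB9 and ISL1, as we do for any batch. This tells me whether both lines yielded similar proportions of motor neurons. I will also inspect the electrodes for clumping or detachment, because lost coverage can look like reduced firing.

Once activity appears, I will record weekly at a fixed interval after feeding, letting each plate equilibrate first and using identical detection settings throughout.

Finally, I will compare firing rates and active electrode counts at matched ages across independent differentiations, treating wells from one batch as technical replicates. I can thaw the cells this week with the media we already stock.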